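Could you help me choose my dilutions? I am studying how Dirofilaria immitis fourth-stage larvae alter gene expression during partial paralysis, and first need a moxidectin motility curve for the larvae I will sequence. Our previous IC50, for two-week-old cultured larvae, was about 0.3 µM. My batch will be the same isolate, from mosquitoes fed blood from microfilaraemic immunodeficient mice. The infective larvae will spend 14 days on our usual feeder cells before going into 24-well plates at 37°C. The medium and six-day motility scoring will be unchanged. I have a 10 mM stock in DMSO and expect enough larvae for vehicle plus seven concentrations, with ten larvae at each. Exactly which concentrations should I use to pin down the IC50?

Can I centre the series on 0.3 µM? I can if the earlier larvae are a fair guide to these, so I would look for differences large enough to move the curve out of range.

Could developmental age do it? Freshly moulted and older fourth-stage larvae might respond differently, but fourteen days on the usual feeders matches the earlier two weeks in culture. Could genetics or the assay? The isolate, medium and six-day scoring are unchanged, which also argues against a shift in protein binding or effective exposure.

What about the mice? If they are a new source, I can't exclude an effect on larval vigour. However, they supply only the microfilariae, which then develop through the mosquito and spend two weeks in culture. I see little reason to expect that history to shift sensitivity by orders of magnitude.

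Should I cluster the doses tightly, then? With ten larvae at each, motility will be noisy, and twofold steps would cover only eightfold either side of the centre. That could miss the plateaus of a shallow curve. Very wide steps would leave too few points in the partial paralysis range needed for sequencing. Roughly threefold steps balance those needs and tolerate ordinary batch variation.

Will the stock allow it? A 1:1,000 dilution of 10 mM gives 10 µM in 0.1% DMSO. Going much higher would invite solubility problems, and diluting in DMSO limits losses of this lipophilic drug during preparation.

So what would I use? I would run vehicle plus 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM moxidectin. I would prepare 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 mM stocks in DMSO and dilute each 1:1,000 into medium, with 0.1% DMSO as vehicle, then fit motility against log concentration.

I expect an IC50 within about threefold of 0.3 µM, and I am quite confident that this ordinary series will bracket it.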